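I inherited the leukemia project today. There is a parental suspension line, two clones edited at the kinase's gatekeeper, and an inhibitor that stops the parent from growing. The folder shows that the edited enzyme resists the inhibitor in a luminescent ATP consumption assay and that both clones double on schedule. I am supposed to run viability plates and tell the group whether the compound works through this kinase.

Normal doubling doesn't tell me the enzyme is healthy. It could be half as active, with another kinase carrying the load. If our compound hits that one too, R = EC50(mutant)/EC50(parent) could land at or below one despite on-target action.

So I first need drug-free phosphorylation of a separate substrate, per amount of enzyme. The ATP readout also counts autophosphorylation. If activity is low, I'll try other resistant substitutions.

Next I'll screen paralogs and coexpressed pathway kinases, small gatekeepers first. My plates need full curves for our compound, a selective backup inhibitor, an unrelated drug, and a second target inhibitor that spares the backup and that the mutant resists. I'll take intervals from log ratios across independent runs, aiming to resolve 1.5-fold.

Resistance specific to target inhibitors would support our mechanism. Hypersensitivity to only our compound and the backup inhibitor would suggest compensation and leave the mechanism unproven. Evidence for that effect comes from just one kinase, so I'd check whether restoring full activity removes the hypersensitivity.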